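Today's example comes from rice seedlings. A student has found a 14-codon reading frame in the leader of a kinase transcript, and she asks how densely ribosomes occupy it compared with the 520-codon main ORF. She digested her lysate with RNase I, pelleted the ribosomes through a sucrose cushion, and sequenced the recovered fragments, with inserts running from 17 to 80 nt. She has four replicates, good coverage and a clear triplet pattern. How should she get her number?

Count the monosome footprints of every periodic length in each region, and divide by the number of codons. She assigns P-sites length by length, divides the leader ORF's total by 14 and the main ORF's by 520, and takes the ratio within each replicate. Any disome-length reads get their own tally.

Now, when would I distrust such simple arithmetic? I would distrust it if she had purified only the 27–36 nt band. A ribosome whose A-site is empty protects about 21–25 nt, and those small fragments can be disproportionately common around starts, and possibly at stops and in leaders. A tiny ORF offers little else, so losing them would probably pull its ratio down. The evidence varies from one laboratory to another, and you can check your own samples by plotting read lengths around start and stop codons.

But look at her inserts, which span 17 to 80 nt. The small fragments went to the sequencer with everything else. She has no missing class to make up for, and she reports the ratio as calculated.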